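# Shared mutations in error-prone PCR winners

In an error-prone PCR library cloned in E. coli and selected in yeast, every winner can carry the same mutation because it is already common before selection. This happens even when the winners otherwise differ and look independent. Ranking mutations by recurrence then overrates the shared change: its effect can be negligible next to those of some mutations that differ between winners.

A minor template variant may become enriched during PCR, but that route has not been shown. The variant could instead be commoner in the template than it appears, or spread during cloning or growth in E. coli. Unselected clones from the pool actually used for selection reveal dominant background in each case, so save some of that pool. Sequencing the template does not establish the library's starting frequencies.

**The check.** Sequence about four random unselected clones from that pool. If they carry the shared mutation, treat it as probable background. If none does, keep it as a candidate. If you cannot sequence them, treat its effect as unknown until you have tested it alone.

A neutral mutation at starting frequency f appears in all k independent winners with probability f^k. At 90% frequency, it appears in all of six winners about half the time. Sampling n unselected clones detects it with probability 1 − (1 − f)^n. Four clones catch a variant at 50% frequency 94% of the time, but one at 20% only 59% of the time, so they expose dominant background without proving rarity.

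Follow up according to the case:

- **The mutation is probable background.** Look first at changes that differ between winners, though these can be passengers too. One workable approach is to pursue different substitutions that cluster in one region and make a similar chemical change.
- **The mutation is absent from the unselected clones.** It probably did not dominate the library, but sequence more clones before claiming enrichment.
- **You already know the starting frequencies.** Skip the extra clones. Ranking by recurrence is reasonable for mutations known to have started rare.

The problem is known for one template mutagenized with GeneMorph II. Whether it extends to other genes, other kits or libraries made from a clonally purified template is not established.

Before crediting any mutation, shared or not, introduce it alone into a sequence-verified parent and compare the two. Background is not necessarily neutral, so if an unshared candidate fails alone, retest it in a parent carrying the shared change. Carry it forward if it improves on the matching parent.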